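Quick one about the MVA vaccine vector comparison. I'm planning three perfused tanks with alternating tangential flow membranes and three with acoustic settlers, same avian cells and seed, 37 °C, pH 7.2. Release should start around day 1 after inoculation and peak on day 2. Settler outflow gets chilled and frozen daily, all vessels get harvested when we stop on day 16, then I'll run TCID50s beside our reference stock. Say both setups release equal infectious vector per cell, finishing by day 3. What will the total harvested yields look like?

Let's imagine we finish with the settlers far ahead and the reference stock titrating perfectly. What could have misled us? The reference checks the assay, but it never sat in a tank, so we need to trace what happens between release and harvest.

An acoustic settler holds back cells and lets free vector through, so most released MVA reaches the cold within a day or two. MVA particles are roughly 250 to 350 nm across, and typical perfusion membranes largely retain them, especially once fouled. With release finished by day 3, that vector spends at least 13 days at 37 °C among dying cells and their proteases.

How stable would it have to be? To keep 80% of its infectivity, it would need a half-life of about 40 days, which is implausible in warm spent culture. As rough illustrations, a four-day half-life leaves 10%, a two-day half-life leaves 1%, and a one-day half-life leaves 0.01%. Cell debris may give some protection, but hardly enough. We might also lose some settler material on freezing, but poxviruses tolerate a single freeze and thaw well, so that won't even things out.

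We should therefore expect much higher total infectious yields from the settlers, plausibly tenfold or more, despite equal release per cell. The gap would reflect warm storage after production. To compare production fairly, we should harvest both setups around day 3 to 4, titrate vessel contents and outflows daily, and give all samples the same freezing history.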